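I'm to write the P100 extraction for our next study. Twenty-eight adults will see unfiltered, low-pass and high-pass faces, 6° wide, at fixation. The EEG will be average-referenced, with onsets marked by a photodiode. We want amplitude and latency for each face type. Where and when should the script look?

Display lag would be the usual worry, but the photodiode handles it. What bothers me is condensing several signals that may disagree, since contributions of opposite sign erase each other. Worm lifespan tests have this trouble: a diet reduces early deaths, the survival curves later converge or cross, and a whole-life statistic can miss the benefit.

For me the disagreement would be across the scalp. High-pass faces like ours can produce a negative peak at O1, Oz and O2, probably from an overlapping response to fine detail. Pooling those with lateral sites could leave me reporting an artificially weak P100.

So I'll use PO7 and PO8 throughout. Not every lab gets the same pattern, so I must check polarity at all five sites, condition by condition, because two positive responses could bury a negative one in the collapsed trace. Reports also conflict on high-pass size and timing, so I'll assume no order. I'll set one window, initially 60 to 140 ms, and lengthen it until every peak fits comfortably.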